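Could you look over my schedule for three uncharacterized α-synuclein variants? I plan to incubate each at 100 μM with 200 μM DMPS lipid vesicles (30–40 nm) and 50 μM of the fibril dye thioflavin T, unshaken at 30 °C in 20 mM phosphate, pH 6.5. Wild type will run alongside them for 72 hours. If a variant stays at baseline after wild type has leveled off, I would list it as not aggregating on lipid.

Three days cannot support that label. Under your conditions the G51D variant stays flat for about a week, yet reaches roughly 50 or more times the wild-type signal by 400 hours. Whether your three behave similarly is an open question, but any that did would be wrongly listed as inactive.

1. Add G51D as a positive control. Plate every protein in triplicate, with and without DMPS, in foil-sealed nonbinding wells containing 0.01% sodium azide.
2. Check that the detector has room for a large rise, because saturation resembles a plateau. Start by trying a gain that holds the wild-type plateau under 1% of full scale.
3. Read every 20 minutes for 400 hours, comparing the order at 40, 100, 200 and 400 hours.
4. If a variant climbs late, verify well volume, intact protein and the presence of fibrils. Confirm with a separate preparation, and extend later runs past its last transition. Judge yield from leftover soluble protein.

If nothing climbs late, including G51D, troubleshoot and repeat. If only G51D does, end future dye runs at your variants' plateau.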